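A day after a small dose of clodronate liposomes enters a mouse's belly, most of the macrophages in its liver are gone. The injection was aimed only at their counterparts in the abdominal cavity. Newcomers eventually refill the liver, leaving a normal head count and a misleading impression of precision.

Honey researchers face a chemical version of the problem. They add catalase to remove peroxide, then see how much better bacteria grow. But catalase also eases the growth delay imposed by another ingredient, methylglyoxal. In mouse and honey alike, the intended target can be held responsible for something else's work.

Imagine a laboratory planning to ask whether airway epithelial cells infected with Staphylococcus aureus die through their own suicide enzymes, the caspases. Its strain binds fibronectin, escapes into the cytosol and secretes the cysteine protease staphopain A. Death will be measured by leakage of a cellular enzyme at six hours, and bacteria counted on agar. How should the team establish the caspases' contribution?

Any answer involves taking something away, and is only as good as the assurance that nothing else relevant went with it. The customary tool would be the caspase inhibitor Z-VAD-fmk. Here the bystander, equivalent to the liver cells or methylglyoxal, is staphopain A, which promotes a death resembling apoptosis. Blocking it would make a bacterial attack look like cellular suicide. Counts would again look normal, this time because early bacterial growth doesn't need the enzyme.

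Z-VAD-fmk does inhibit staphopain A in the test tube, though how far it does so in cells remains open. The team should therefore begin with caspase-knockout cells, and watch whether caspases in normal cells switch on before membranes rupture. If it uses the drug, it should compare normal bacteria, a mutant lacking the protease and that mutant with the gene restored, sampling beyond six hours until the mutant causes enough leakage for protection to be measured.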